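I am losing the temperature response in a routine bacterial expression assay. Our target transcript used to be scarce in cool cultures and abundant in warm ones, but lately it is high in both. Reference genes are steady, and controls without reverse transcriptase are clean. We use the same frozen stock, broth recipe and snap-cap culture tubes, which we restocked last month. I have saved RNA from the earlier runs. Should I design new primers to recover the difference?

The restocked tubes stand out, because snap-cap tubes are normally plastic and a new delivery may be a new lot. Some plastics can turn on a gene at its repressing temperature, and lots of the same product can differ. With *Rhodococcus equi* vapA, this can close a gap of about eight PCR cycles to about two. New primers would simply detect the same unwanted transcript.

The mechanism is unknown, and there is little evidence for other genes, so test this explanation before accepting it.

1. Start three independent overnight cultures in glass at your cool temperature. Put the word "glass" on the worksheet for every growth stage.
2. Dilute each to the same starting density in three conditions: cool glass, warm glass and cool plastic from the current lot. Add the old lot if any remains. Use several tubes per lot, and keep broth, fill and shaking alike.
3. Choose harvest times from a pilot growth curve so that growth phases match. Verify that pH has held, then stabilize RNA promptly. Limit any plastic contact for the glass cultures to a quick spin.
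4. Run the target and your stable reference genes, including the saved RNA on the plate.
5. Compute Q = A^(cool glass Cq − sample Cq) for each gene, using its measured amplification factor per cycle as A. Divide the target's Q by the geometric mean of the reference Q values.
6. Compare cool plastic with cool glass. If plastic is higher beyond replicate variation and glass restores the temperature response, the vessel is implicated. If both are high, investigate the medium, incubator and stock next.

Keep future baselines in glass. Where disposables are unavoidable, approve and record each lot that matches glass. Changing supplier or polymer offers no guarantee, and solvent washing is unreliable. Autoclaving, siliconizing or using PTFE may help, but each needs the same verification.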